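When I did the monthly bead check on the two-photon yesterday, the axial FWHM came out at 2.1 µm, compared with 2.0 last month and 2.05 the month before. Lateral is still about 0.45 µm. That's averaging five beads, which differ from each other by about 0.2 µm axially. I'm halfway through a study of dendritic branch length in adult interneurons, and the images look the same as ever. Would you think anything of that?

No, that looks like a stable microscope. With beads differing by about 0.2 µm, the mean of five is uncertain by roughly 0.05 to 0.1 µm, so 2.05, 2.0 and 2.1 are effectively the same reading. Your lateral width and images are unchanged, and even a real axial change of 0.1 µm would have no meaningful effect on dendritic branch lengths.

Log it, leave the alignment alone and carry on with the study. I would only look further if the axial width climbed steadily over several checks or jumped to around 2.4 µm. In that case, clean the objective, check for bubbles and confirm any correction collar setting, then remeasure with ten beads.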